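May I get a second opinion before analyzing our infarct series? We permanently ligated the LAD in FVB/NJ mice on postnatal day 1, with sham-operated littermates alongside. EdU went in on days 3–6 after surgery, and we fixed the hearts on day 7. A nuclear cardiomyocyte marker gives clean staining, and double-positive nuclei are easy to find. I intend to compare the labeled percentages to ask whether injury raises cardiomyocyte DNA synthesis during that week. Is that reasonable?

A quick conclusion from first-week EdU can wrongly dismiss the cardiomyocyte response when the animals are adults. In grown FVB/NJ males with permanent ligation, synthesis is highest at roughly 12–15 days, and early doses reveal only around a tenth of that level or less.

Your mice, however, were one day old at surgery. Their cardiomyocytes were still cycling, and the neonatal response to injury is under way within the first week. Your injections cover the period you are asking about, so the adult delay gives you no reason to reschedule.

Proceed with the comparison you planned. Have someone blinded to the groups score matched section levels, and express double-positive nuclei as a percentage of all cardiomyocyte nuclei. Keep tissue near the injury separate from distant tissue, and compare ligated pups with their sham littermates, using one value per region per pup and accounting for litter. Expect appreciable labeling in the shams because those hearts are growing. Any excess above that level is your estimate of injury-induced DNA synthesis for the days you labeled.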